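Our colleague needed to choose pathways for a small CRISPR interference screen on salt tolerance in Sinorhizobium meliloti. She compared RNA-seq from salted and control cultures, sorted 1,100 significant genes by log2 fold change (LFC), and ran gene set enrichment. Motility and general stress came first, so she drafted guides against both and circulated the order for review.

Rerank against each gene's usual variability before ordering guides. Motility and stress genes swing readily, so they can crowd out constrained pathways responding exceptionally to salt.

Across hundreds of diverse S. meliloti samples, LOESS-fit the standard deviation of normalized log expression on its mean. Define plasticity as residual plus average fit. Then regress log10|LFC| on log10(plasticity) by LOESS, handling induced and repressed genes separately. Repeat enrichment using sign(LFC) × (10^residual + 10^(mean fit)). Compare both lists when choosing targets, and treat newcomers as candidates for the screen to test.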